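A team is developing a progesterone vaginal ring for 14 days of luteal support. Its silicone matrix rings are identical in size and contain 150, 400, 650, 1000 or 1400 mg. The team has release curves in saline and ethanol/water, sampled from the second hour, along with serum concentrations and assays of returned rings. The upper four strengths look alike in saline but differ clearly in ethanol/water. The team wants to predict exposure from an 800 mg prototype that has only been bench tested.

**Question 1. Should 800 mg deliver more than 400 mg?**

It may deliver hardly any more. Square-root scaling suggests a 1.4-fold increase, but only if diffusion through silicone limits release. Progesterone can apparently saturate the small volume of vaginal fluid even as it is absorbed. Removal of dissolved drug then sets the pace, a limit that ethanol/water hides.

The matching saline curves warn of this ceiling, although they could merely reflect saturated vessels. Calculate initial minus residual content for the returned rings. If the upper strengths lost similar masses, kept most of their drug and released far less than in ethanol/water, expect the same delivery from 800 mg.

**Question 2. How should the bench curves be converted into release during wear?**

Fit each ethanol/water curve with P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). Samples from the first eight hours identify the burst P0, A is the fast pool, and B = loading − P0 − A.

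Leave the amounts unchanged and divide α and β by (1 + γ). Adjust γ until P at day 14 equals the mean mass lost in use. Crucially, solve again for every loading, because heavier rings need more slowing to land on the same ceiling. Fit γ against loading, perhaps with a quadratic, and apply the interpolated value to the prototype's own curve.

**Question 3. How is exposure predicted and checked?**

Use the slowed release rate as input to a population pharmacokinetic model, with separate absorption rates for burst and sustained release and log-normal variability on γ. Fit serum levels and individual ring losses jointly. Then omit the 650 mg data, refit and predict them, aiming for errors within 10% in area under the curve and peak concentration. This check matters because the approach rests on one product, and peaks can miss that limit.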